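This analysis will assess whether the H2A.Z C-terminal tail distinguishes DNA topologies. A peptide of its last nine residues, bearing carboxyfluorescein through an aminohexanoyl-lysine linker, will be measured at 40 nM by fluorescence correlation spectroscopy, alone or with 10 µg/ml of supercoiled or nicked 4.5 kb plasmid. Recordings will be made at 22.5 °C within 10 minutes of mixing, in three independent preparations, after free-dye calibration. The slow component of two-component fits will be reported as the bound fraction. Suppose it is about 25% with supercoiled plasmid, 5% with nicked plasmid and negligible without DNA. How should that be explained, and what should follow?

Fluorescence correlation spectroscopy distinguishes species by diffusion time and weights them by brightness squared. Free peptide diffuses far faster than either plasmid form, so a DNA-dependent slow component indicates binding. Equal masses of the two plasmids supply equal amounts of the same sequence, roughly 3.4 nM plasmid or 15 µM base pairs.

Because peptide outnumbers plasmid, some plasmids will carry several dyes and count disproportionately. Could that create the difference? With random occupancy and unchanged dye brightness, slow components of 25% and 5% would correspond to roughly 12% and 4% of peptide bound. The weighting enlarges the contrast, but it arises only where more peptide has bound, so the ranking holds.

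The result will therefore be read as preferential binding of the labelled tail peptide to supercoiled DNA, with the percentages reported as apparent bound fractions. DNA titrations will then quantify the preference, a scrambled peptide with the same label will test its dependence on sequence, and nucleosomes with intact or truncated H2A.Z will test whether it extends to chromatin.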